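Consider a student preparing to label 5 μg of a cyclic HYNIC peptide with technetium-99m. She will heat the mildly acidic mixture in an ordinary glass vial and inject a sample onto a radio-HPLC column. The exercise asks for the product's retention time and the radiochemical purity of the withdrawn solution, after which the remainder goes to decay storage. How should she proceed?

She should run the chromatography as planned, reading retention time from the product peak and dividing its area by the total radioactive peak area for purity, with the usual TLC check for colloid.

Ordinary glass can hold back most of the activity when only a few micrograms of peptide are labeled. That matters when doses are planned from labeling yield, and it calls for counting the liquid and emptied vial. Her two quantities, however, describe the sampled solution, however much remains on the wall. She can keep both her vial and her 5 μg.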